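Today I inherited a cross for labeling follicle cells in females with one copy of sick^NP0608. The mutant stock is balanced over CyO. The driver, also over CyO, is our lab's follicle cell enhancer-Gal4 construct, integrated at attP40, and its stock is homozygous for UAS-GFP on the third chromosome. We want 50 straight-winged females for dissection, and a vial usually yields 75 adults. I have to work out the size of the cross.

Is there any reason these two chromosomes would fail to complement? That happens when a driver's insertion damages the same gene that is mutated on the other homolog. The enhancer trap 109-30-Gal4, for instance, sits in *sickie* (*sick*) and gives essentially no adults over sick^NP0608. Our driver, though, is a construct at attP40, a mapped landing site far from *sick*. Its chromosome supplies an intact copy of the gene, so the ordinary calculation applies.

1. I start with the genotypes. The zygotes are driver/mutant, driver/CyO, mutant/CyO and CyO/CyO in equal shares. The last class dies, leaving one third of adults with straight wings.

2. I convert that to vials. Half the desired flies are female, so N females at A adults per vial and adult fraction f require 2N/(Af) vials. Here that is 100/(75 × 1/3), or four. Since four only meets the target on average, I will set up six.

3. I will collect virgins from the driver stock and put about five in each vial with three mutant males at 25 °C. After three or four days I will remove the parents, so that they cannot be confused with their offspring.

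4. From about day ten, I will collect straight-winged females daily, scoring them once their wings have expanded. Each carries the driver, the mutant allele and one copy of UAS-GFP.

5. For controls, I will cross the same driver stock to our background strain and keep straight-winged daughters. Both groups then share the driver and reporter. Half the adults from this cross have straight wings, so 100/(75 × 1/2) rounds up to three vials, and I will add a spare.

6. I will age both groups equally on yeasted food before dissecting.

Six experimental vials should supply about 75 suitable females. I am ordering ten vials in all and starting virgin collection tomorrow.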